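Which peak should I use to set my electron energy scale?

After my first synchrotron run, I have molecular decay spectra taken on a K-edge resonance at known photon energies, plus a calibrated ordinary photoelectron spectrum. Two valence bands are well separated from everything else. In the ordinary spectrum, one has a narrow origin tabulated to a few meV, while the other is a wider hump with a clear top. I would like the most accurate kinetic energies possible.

Use whichever band changes shape least on resonance, even if that is the hump. Vibrational intensity gets reshuffled during the core-excited state's lifetime, and meV precision is useless if you can no longer tell which line is the origin.

Either band could win, so lay both over their ordinary counterparts at equal resolution for all your photon energies. Take BE_ref from the winner's peak in the ordinary spectrum, using an adiabatic value only if it coincides with that peak. Find the same peak on resonance, KE_ref, and shift the whole kinetic energy axis by (hν − BE_ref) − KE_ref.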